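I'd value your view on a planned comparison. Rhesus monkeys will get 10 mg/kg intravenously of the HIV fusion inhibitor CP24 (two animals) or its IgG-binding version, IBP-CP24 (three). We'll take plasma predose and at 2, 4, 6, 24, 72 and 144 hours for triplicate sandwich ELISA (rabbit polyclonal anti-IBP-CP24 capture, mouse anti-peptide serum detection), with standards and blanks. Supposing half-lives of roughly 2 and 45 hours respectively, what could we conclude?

Sandwich ELISAs were developed for proteins large enough to display two separate, accessible epitopes, so it is worth asking whether your peptides qualify. CP24 is only about 3 kDa, and capture antibodies raised against IBP-CP24 may recognise it less efficiently. However, 24 residues can accommodate two small epitopes, and your CP24 standards will show directly whether a sandwich forms. A constant difference in recognition changes the apparent concentration but leaves the slope, and hence the half-life, intact.

The method also assumes that plasma components don't hide the analyte, whereas IBP-CP24 is designed to travel on IgG. To manufacture a twentyfold difference, recovery would have to change enormously as concentrations fell. Your dose is roughly 2 µmol/kg, giving at most about 50 µM in plasma before distribution, against roughly 100 to 150 µM of Fc binding sites. IgG is therefore in excess, particularly during the terminal phase, and any masking should be approximately proportional. Standards of each peptide in predose plasma, at matched dilutions, will account for it.

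Your sampling limits precision more than interpretation. The 2, 4 and 6 hour samples span two CP24 half-lives, and little will remain at 24 hours. The 24 to 144 hour samples span nearly three IBP-CP24 half-lives. Distribution could influence the early CP24 slope, but a slow phase carrying a substantial amount of peptide would show up in your later samples.

You could reasonably conclude that adding the IgG-binding peptide extends CP24's plasma half-life in rhesus monkeys roughly twentyfold, from about 2 to 45 hours, consistent with IgG binding protecting it from renal filtration and degradation. This describes total immunoreactive peptide. To claim equally prolonged antiviral activity, you would also need to measure inhibition by the later plasma samples.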